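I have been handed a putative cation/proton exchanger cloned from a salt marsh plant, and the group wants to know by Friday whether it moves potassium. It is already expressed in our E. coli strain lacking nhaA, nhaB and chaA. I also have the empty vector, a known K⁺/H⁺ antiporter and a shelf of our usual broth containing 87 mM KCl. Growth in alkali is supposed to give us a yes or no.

I need the vector control to fail, but that KCl would let it grow at pH 8.0. Going to 8.5 could stop a true positive too. So I'll make fresh broth without added KCl or sodium salts, using 1% tryptone, 0.5% yeast extract and 100 mM HEPES–Tris, pH 8.0. The nutrients bring enough potassium. I'll read OD600 after 24 hours at 37 °C, trusting it only if the known antiporter grows, the vector fails and everything grows at pH 7.0. These conditions have had little testing, so I'll retry a negative with 87 mM KCl.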